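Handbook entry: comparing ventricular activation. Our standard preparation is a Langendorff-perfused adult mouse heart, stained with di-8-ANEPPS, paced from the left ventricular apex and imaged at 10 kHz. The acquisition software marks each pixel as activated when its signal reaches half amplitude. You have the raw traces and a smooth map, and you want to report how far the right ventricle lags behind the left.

The mouse right ventricular wall is so thin that its optical signal probably includes light from the septum. A second, slower rise then adds amplitude and makes the half-amplitude time about 2 ms late.

1. Inspect minimally filtered upstrokes, because heavy smoothing hides the two phases.
2. Map where a fast rise gives way to a slow climb. Lateness in those pixels is suspect, however reproducible it is.
3. Retime every pixel at the peak of its Savitzky–Golay derivative, which roughly halves the error. Use the shortest window giving a stable peak, and check that the peak lies on the initial fast rise.
4. Map half-amplitude time minus derivative time and recalculate the lag, to see how much depends on the criterion.
5. Confirm any claimed delay against the steepest downstroke of unipolar electrograms, since a remaining 1 ms can still be artifact.

Without electrodes, report both timings, and do not attribute a 1–2 ms lag in two-phase pixels to conduction. These sizes rest on little evidence, so never subtract them as a correction.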